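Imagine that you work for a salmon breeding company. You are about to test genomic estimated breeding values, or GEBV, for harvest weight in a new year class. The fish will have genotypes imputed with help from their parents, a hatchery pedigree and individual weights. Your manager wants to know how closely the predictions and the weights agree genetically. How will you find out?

You will treat the GEBV and the weight as two traits in one model, and you will immediately face a choice about the GEBV's residual. Many of you will want to fix it near zero. After all, we made this number by adding marker effects, so with perfect genotypes and a correct pedigree its expected heritability is one.

But in beef cattle with imputed genotypes and recorded pedigrees, the estimated heritability of a GEBV can be as low as about 0.4. Fix the residual and you would never see that, because you have already told the software the answer. For salmon, and for imputation that uses family information, the question is open. So assume neither full heritability nor a shortfall, and estimate it.

Here is how. First, take fish that played no part in training, and remove any whose genotypes disagree with the pedigree. Second, build your relationship matrix, going back at least three generations where the hatchery has them. Third, pre-adjust the weights, say for age, and discard contemporary groups with only one fish. Fourth, fit a mean for the GEBV and contemporary group for weight.

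Fifth, and this is the step to underline, use bivariate REML to estimate both residual variances along with both additive variances and their covariance. Do you need a residual covariance? Only when some individuals have both records. Ours do, so it goes in. You have spent two extra parameters.

Sixth, divide the GEBV's additive variance by its additive plus residual variance. Near one, with a small standard error, tells you a near-zero residual would have been adequate. Clearly below one sends you to look at parentage, sample identity, imputation and relatedness before you blame anything.

Then take your manager two numbers from that same fit, the genetic correlation and the GEBV heritability, each with its standard error.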